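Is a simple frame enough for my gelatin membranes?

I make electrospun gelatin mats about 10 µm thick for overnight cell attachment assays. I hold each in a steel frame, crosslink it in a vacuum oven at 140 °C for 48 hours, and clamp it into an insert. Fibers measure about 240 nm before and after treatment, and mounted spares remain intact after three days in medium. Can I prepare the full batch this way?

Best answer: Yes, go ahead. Thin gelatin needs extra thought when it is crosslinked over aqueous glutaraldehyde, because that chamber is very humid and the fibers can swell and merge. A frame does nothing to prevent that. In that setting, it is worth spinning the gelatin onto a much thicker mat of polyvinylpyrrolidone fibers, which appears to absorb moisture and is dissolved after mounting.

Your crosslinking takes place in a vacuum oven. It works by removing water, so the humid exposure never occurs and a backing would have no chamber moisture to absorb. Your unchanged fiber diameters are consistent with this, and the frame already gives you the handling support you need.

Keep the same spinning settings and store the framed mats in a desiccator. Draw the vacuum before heating, run your usual cycle, and let the mats cool before venting. Then mount them, disinfect them as usual, and equilibrate them in medium. Image and soak a spare from each batch as a routine check. Three days of stability comfortably covers an overnight assay.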